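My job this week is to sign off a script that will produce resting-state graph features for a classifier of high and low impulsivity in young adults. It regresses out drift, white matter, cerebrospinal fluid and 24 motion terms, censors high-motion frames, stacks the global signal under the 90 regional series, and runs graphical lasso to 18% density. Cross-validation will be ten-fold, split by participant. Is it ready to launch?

Reading down the steps, I see that the nuisances get two different treatments. Most are subtracted by ordinary least squares, while one is handed to a model that charges for every connection it keeps. Least squares removes the whole fitted contribution. A model paying for connections may leave much of it in place.

The odd one out is the global signal. Suppression of its edges is only a candidate explanation, but stacking it with the regions doesn't loosen the link between motion and graph metrics. I can't count on the earlier steps either, since motion dependence survives both those regressors and censoring. Impulsive participants may well move more, so the classifier could learn restlessness. Cross-validation wouldn't expose that, because the same artefact would be in every fold.

It isn't ready. At 18% I'm within the roughly 5–25% range where graphical lasso remains sensitive to motion, and its relative immunity in denser graphs is no help to me. The global signal has to be regressed out before the fit to reduce that sensitivity. I'll delete the stacking line, regress each of the 90 series on the global signal with an intercept, and pass on the residuals, retuning each person's penalty. Because this can also distort group differences, I'll save features without global regression as well, and check both sets against mean framewise displacement before training anything.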